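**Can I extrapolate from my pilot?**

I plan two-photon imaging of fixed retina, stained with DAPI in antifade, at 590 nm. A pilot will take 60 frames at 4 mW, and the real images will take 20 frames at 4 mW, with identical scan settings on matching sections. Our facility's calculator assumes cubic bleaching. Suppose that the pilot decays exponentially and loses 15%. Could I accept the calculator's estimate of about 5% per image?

**Best answer.** You're using a general-purpose rule on a particular material, which can import the wrong properties. A watering rule made for artificial soil, for instance, can leave earthworms too dry in natural soil.

The cube law does misdescribe fixed DAPI near 590 nm. Sparse evidence gives an exponent above 1 but no higher than 2, so tripling power speeds fading 3–9 times instead of 27.

However, the exponent only acts when power changes. Your power ratio is one, and one raised to any exponent is still one. A third of the frames leaves the cube root of 0.85, or about 0.95. Accept the 5% estimate and take your 20 frames.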